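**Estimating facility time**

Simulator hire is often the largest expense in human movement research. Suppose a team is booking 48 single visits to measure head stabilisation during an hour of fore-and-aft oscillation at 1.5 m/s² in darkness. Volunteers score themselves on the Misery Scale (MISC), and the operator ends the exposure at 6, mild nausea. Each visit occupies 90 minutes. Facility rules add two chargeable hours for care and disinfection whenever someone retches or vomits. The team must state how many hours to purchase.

A quick total of 72 hours would omit as much as a further day of charges. It assumes that the operator can always halt matters between nausea and vomiting. Yet the scale specifies only the order of symptoms, and a slow or stalled rise can end in vomiting within 30 seconds of a 6. At this intensity, the great majority of volunteers will reach that score.

Begin by deciding whether such episodes are acceptable. Where they are not, terminate on any score of 5 or greater, or on 4 when avoiding them is worth losing more data. The protection these limits give has not been tested. Under any limit, instruct volunteers to report worsening at once.

Where 6 is retained, calculate:

Hours = N × (visit length + p × downtime)

Here N is the number of visits, and p, the risk per visit, is roughly 0.06–0.25. The team should anticipate about 3–12 episodes and 78–96 hours. It should purchase 96 and match its consent wording and cleaning cover to that upper figure.

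Forecasts cannot safely recover extra recording time. Conventional accumulation models combine fast and slow pathways that settle to a plateau, so they cannot anticipate an abrupt finish. Fitting MISC = a·t^b to individual scores against time t identifies the accelerating responses, with b above 1, for which they fail most. Exposure must never be lengthened on a reassuring fit, whatever the exponent.

Earlier termination still yields susceptibility measures. The closing score divided by elapsed time describes a steady rise, and model fits become useful once ratings reach 3, though not at 2.

The range for p has slender support, chiefly from susceptible young men oscillated at 0.3 Hz without vision, and may not carry over to gentle driving or visual motion. Before confirming the booking, run pilot visits with records extending into recovery. Count episodes by volunteer and by visit, and reduce the limit if required. An uneventful pilot of n people leaves risks up to about 3/n plausible.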